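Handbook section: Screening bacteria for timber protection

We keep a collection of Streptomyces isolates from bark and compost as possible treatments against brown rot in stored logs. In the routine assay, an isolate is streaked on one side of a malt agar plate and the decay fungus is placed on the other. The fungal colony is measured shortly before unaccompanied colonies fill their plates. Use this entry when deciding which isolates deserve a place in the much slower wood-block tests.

A shortlist drawn straight from the smallest colonies can omit isolates that kill the fungus after it has spread. Survival needs its own measurement.

1. Run triplicate pairings with at least two fungal strains, as one may survive what kills another. Add fungus-only plates and a non-antagonistic streak, which reveals the effect of mere company.
2. Record inhibition as the percentage reduction in diameter relative to the fungus alone.
3. Subculture an equal fungal plug from the same position on every plate, however unpromising. Fresh agar lets suppressed mycelium recover.
4. After control plugs grow well, divide treated regrowth by control regrowth, excluding the plug, and multiply by 100. Zero suggests death. Flag plugs yielding Streptomyces, which may still be suppressing the fungus.
5. List both scores by strain. Put first those isolates that nearly or wholly prevent one strain's regrowth and inhibit the rest beyond the non-antagonistic streak.
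6. After identity and safety checks, advance both killers and strong reversible inhibitors. Evidence for this approach is narrow, and only the blocks will show which protects wood.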